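Anyone sorting blood cells might assume that a tube without antibody shows what negative looks like. In ageing marrow cultures, though, mast cells grab antibodies regardless of target, and so are misidentified. An irrelevant antibody reveals the problem. A control that omits a whole tool cannot show what the tool does merely by being there.

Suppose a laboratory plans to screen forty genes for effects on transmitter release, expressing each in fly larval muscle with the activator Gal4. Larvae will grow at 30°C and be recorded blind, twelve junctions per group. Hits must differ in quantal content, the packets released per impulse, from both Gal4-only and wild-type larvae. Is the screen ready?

Gal4 corresponds to the antibody, and wild type to the tube without it. At this temperature Gal4 alone can, inexplicably, weaken each packet's effect by 35–40%, and the nerve compensates by releasing about 50% more. A gene that blocks compensation could bring release back to wild-type levels, and be rejected.

The rule needs changing. Rear the groups together, call hits against Gal4-only larvae, and use wild type to measure how far that baseline has moved. Then retest hits at 25°C, confirming expression, because heat combined with weakened transmitter receptors can stop compensation without any special gene being involved.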